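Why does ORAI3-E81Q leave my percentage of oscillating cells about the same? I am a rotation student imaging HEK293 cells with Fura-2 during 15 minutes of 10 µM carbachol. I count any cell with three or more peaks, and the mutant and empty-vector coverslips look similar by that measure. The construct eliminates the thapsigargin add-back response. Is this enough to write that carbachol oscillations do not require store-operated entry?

No, because you have not yet shown that entry is absent. A pore mutant can push influx below Fura-2's detection limit while apparently leaving enough to top up the ER. HEK293 cells lacking all three ORAI isoforms stop after a few spikes at most, whereas mutants inhibit only partly. Cell type matters too: ORAI1-E106Q can spare HEK293 oscillations but largely abolishes those of HSG salivary cells.

Here is how to settle it, with the first two steps mattering most.

1. Find out what zero entry looks like in your carbachol assay. Image triple knockouts, or cells in 5 µM Gd3+, on the same day as vector and E81Q cells, all in 2 mM Ca2+. Adjust carbachol until most vector cells oscillate, and select comparable mutant expression across coverslips.
2. Let E81Q cells establish a rhythm, then add 5 µM Gd3+. Loss of spiking points to residual entry. The same addition should do nothing further to triple knockouts.
3. On coverslips that received no Gd3+, apply thapsigargin after carbachol so you can pair each cell's spike pattern with its maximal entry.
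4. Rescore the traces. Repeated spikes that return to baseline count as oscillating, a signal holding at least 25% of the first peak for five minutes is a plateau, and other cells with at most one spike are nonresponding. Give each fraction per coverslip, plus frequency among oscillators. Your percentage could stay level because some oscillators fall silent while former plateau cells start oscillating.
5. If cells run down, do another run in 1 mM Gd3+. This traps Ca2+ inside by blocking entry and extrusion, so renewed oscillations indicate working release and reuptake.

The explanation rests on short carbachol recordings in which the leftover influx was not directly measured. If low Gd3+ stops your cells, write that residual entry probably sustained their oscillations.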